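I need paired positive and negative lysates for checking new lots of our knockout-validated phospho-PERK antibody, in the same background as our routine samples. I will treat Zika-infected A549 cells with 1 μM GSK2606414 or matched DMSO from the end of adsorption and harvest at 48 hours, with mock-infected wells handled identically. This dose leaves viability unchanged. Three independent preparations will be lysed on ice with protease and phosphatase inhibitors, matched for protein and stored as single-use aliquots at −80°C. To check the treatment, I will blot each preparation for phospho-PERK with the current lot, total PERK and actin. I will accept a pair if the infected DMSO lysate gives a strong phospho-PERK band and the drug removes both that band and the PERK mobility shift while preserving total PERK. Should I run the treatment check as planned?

These lysates have a narrow job. One must contain phosphorylated PERK and the other must contain comparable PERK without the phosphorylation, so that I can see whether a new antibody lot tells them apart.

The inhibitor is present for nearly the whole infection, so it could change Zika replication. The band might then vanish partly because there is less virus and less ER stress, as well as through direct inhibition of the kinase. GSK2606414 can also affect other kinases at this dose. Both points would matter if I were making a claim about mechanism, but neither spoils a negative lysate. Whatever a viral titre showed, I would accept or reject the pair on the same blot.

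Could the band disappear for a reason that does spoil it? Loss of PERK protein would, because a lot that recognised PERK regardless of phosphorylation could then pass. My requirement for preserved total PERK excludes that, while unchanged viability, matched protein and actin cover cell loss and loading. Phosphatases could strip the positive sample during harvest, but cold lysis with inhibitors limits this, and a preparation that suffered badly would fail my requirement for a strong band. Likewise, any rephosphorylation once the drug-containing medium is removed would show in the negative lane. Single-use aliquots at −80°C avoid the repeated thawing most likely to erode the difference later.

Using the current lot to qualify material for testing its successors is not troublingly circular. The antibody has been validated against a knockout, and the mobility shift gives supporting evidence through a different antibody. I cannot be sure beforehand that infection will give a strong signal at 48 hours, but the check reveals exactly that, with mock wells showing the baseline and three preparations showing repeatability.

I am confident that a pair meeting these criteria will serve its purpose, so I will run the treatment check as planned and bank those that pass.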